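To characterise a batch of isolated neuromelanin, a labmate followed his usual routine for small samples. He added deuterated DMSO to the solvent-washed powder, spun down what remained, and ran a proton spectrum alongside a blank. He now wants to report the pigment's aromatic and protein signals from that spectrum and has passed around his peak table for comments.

This table probably overstates both. Roughly 95% of the pigment stays solid, so trace compounds released by the pellet stand out, and the blank misses them. Before assigning anything, re-extract that same pellet two or three times in fresh DMSO-d6, stirring very slowly for 48 hours each time. Sonication is unnecessary. Acquire identical water-suppressed spectra with thousands of scans. Expect the aromatic 7.2 ppm peak to vanish, so do not call it melanin. Also measure diffusion by DOSY, and distrust peaks that outpace the persistent dolichol signal at 5.1 ppm.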